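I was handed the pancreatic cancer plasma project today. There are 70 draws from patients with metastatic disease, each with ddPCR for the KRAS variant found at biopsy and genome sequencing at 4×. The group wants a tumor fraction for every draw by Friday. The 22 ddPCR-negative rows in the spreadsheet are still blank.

I can't just enter "below 0.2%," because one locus can read negative while the rest of the genome shows plenty of tumor. Nor can I trust every ichorCNA value, since it sometimes sticks near 5%, though elsewhere it reaches zero even with tumor DNA present. First I'll find our own floor by running donors kept out of the reference panel and patient draws independently known to have low burden. Rows at that level get "unquantifiable." Rows well above it are plausibly real, and I'll check those against tissue profiles and adjacent draws.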